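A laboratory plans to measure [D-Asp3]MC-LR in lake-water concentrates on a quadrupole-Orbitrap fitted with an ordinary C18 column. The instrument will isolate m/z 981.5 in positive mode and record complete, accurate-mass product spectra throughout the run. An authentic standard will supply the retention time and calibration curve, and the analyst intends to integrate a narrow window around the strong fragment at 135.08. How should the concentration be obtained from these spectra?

Begin with what produces the signal. At any moment, a fragment's intensity is the sum of contributions from every isolated compound that yields it.

Removing one methyl from MC-LR gives 981.5 wherever the loss occurs. Loss at residue 3 gives the analyte, while loss from the Adda backbone gives the dmAdda variants. Both retain the Adda terminus that yields 135.08. Hence, wherever they overlap:

Area at 135.08 = analyte contribution + dmAdda contribution.

Accurate mass cannot split this sum, because the precursors have identical formulas and so do these fragments. The overlap occurs on polar-embedded C18 in engineered E. coli extract. Neither overlap on ordinary C18 nor usual levels in water are established, so the second term must be checked.

Now consider a fragment spanning only one of the two sites. It must differ by 14 Da between the isomers. One spanning residue 3 is lighter in the analyte, giving 539.3 against 553.3. Those spanning the Adda backbone are lighter in the variants, giving 361.2 against 375.2, and 585.3 against 599.4. An ion ratio built from shared fragments need not reveal any of this.

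The procedure follows. Acquire real concentrates alongside the standard, which alone says nothing about their contents. Identify the analyte by 539.3, 375.2 and 599.4 together. Then extract 553.3, 361.2 and 585.3 across its peak. A joint rise beyond anything in the standard establishes the variants. Extract 121.1011 as well, since it flags them even beside the analyte's own 135.1168.

The same reasoning suggests trying 539.3 as quantifier and 375.2 as qualifier. Both are weak at low levels and unproven for quantitation, so validate their performance and limits. Because [Dha7]MC-LR also yields 539.3, confirm its separation with a standard.

If the variant fragments are absent at adequate sensitivity, calibrate on 135.08. Otherwise, report summed isomers until the selective measurement is validated.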